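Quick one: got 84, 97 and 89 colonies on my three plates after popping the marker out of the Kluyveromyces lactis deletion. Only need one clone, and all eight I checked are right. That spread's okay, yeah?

Yes, that's fine. Your plates average 90 colonies, and random sampling alone gives a standard deviation of about 9 or 10 at that count, so 84, 97 and 89 agree well. With eight out of eight correct, there's no need to screen more.

Pick one, streak it to single colonies and freeze it at -80°C in 15 to 25% glycerol, with a second clone as a spare. If you used a Cre plasmid and haven't cured it yet, grow without selection and confirm its loss before freezing, especially if another floxed cassette is going in next.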